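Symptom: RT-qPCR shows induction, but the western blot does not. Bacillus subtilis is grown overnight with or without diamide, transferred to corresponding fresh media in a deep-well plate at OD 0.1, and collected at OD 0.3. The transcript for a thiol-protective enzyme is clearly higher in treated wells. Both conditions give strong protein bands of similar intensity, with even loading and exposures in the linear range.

Cause: This pattern can arise when control cells bring the enzyme with them. Transcripts reflect the last few minutes, whereas a third of this biomass dates from the overnight culture. An untreated overnight can accumulate metabolites that induce the target, even beyond a treated overnight that has consumed its stressor. Matching the media does not prevent this, and the gene need not be a stationary-phase marker. Repeating the blot will only reproduce the pattern.

Check: Run both inocula beside a steadily growing control, and normalize to that lane to obtain T (treated) and C (untreated). For a stable enzyme and a constant transcript ratio r, expect a band ratio of [fT + (1 − f)r]/[fC + (1 − f)], where f is starting OD divided by final OD. A strong control band despite little mRNA is suggestive, but is not proof.

Remedy: Keep cells exponential for at least log2[(C − 1)/0.1] doublings, which brings the control's excess down to 10%. Suspect post-transcriptional regulation if the mismatch persists, the enzyme is short-lived, or the inoculum bands cannot account for it.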